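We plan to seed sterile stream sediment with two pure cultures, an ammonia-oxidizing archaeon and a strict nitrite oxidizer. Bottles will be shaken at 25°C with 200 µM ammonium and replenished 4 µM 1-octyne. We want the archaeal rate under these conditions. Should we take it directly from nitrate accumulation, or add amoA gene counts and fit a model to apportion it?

You would be crediting one group with everything that continues under an inhibitor, which usually calls for care. Suppressed populations often keep some activity, and a large one can supply much of the signal. In natural sediment, ammonia-oxidizing bacteria can remain substantially active at your dose, even with replenishment, so their nitrate gets mistaken for archaeal production. There you would check for bacterial amoA growth and estimate inhibition in each sediment.

That error requires ammonia-oxidizing bacteria in the bottle, however. Your sediment starts sterile, and the archaeon is the only ammonia oxidizer going in. However poorly octyne performs, there is no second contributor for a model to separate.

Take the first option. Fit the slope of nitrate against time and report it as the archaeal rate under octyne.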